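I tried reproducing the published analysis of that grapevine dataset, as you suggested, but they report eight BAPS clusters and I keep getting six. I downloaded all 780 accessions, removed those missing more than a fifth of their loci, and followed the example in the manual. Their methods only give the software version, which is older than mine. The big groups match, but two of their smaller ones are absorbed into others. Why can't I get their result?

Most likely you're analysing a different set of accessions, as small clusters are sensitive to filtering. I'd check in this order:

1. See whether your filter removed members of the two missing groups, then rerun with all 780.
2. Compare their sample and locus counts with yours. Grapevine collections contain many clones and close relatives, which can form clusters if retained.
3. Replace the manual's settings with upper limits of 10, 15, 20 and 30, ten runs each. If you still get six, try 100, 300 and 500 and see whether logML improves. Higher limits start the search from a finer partition, which may recover small groups.
4. If their assignments are published, have BAPS evaluate that partition on your data. A higher logML than yours means your search fell short, while a lower one points to data or model differences.

Failing that, ask the authors for their input file and settings, and try their version.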